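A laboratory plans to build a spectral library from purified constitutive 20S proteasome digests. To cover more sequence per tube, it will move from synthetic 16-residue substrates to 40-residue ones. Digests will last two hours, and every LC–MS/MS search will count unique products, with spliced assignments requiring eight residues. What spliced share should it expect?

The usual worry, that products will re-enter the proteasome and be processed again, is limited by the early sampling.

More important is that a summary figure is being carried between materials of different size. If an incidental property contributes to a figure, changing it shifts the figure even when the activity of interest stays constant. Bacterial surfactant halos behave like this: they reflect travel as well as activity, so a potent strain can show a modest halo, probably because its peptides dissolve poorly.

Here the incidental property is the ratio of ends to interior. Products containing an original terminus are about 50% spliced and internal ones about 13%, probably because terminal fragments take one cut to make instead of two. Extra length mostly adds ordinary cleavage products, despite the additional possible pairings. The share should fall, and could be misread as failing enzyme.

Forecast the two classes separately. With w as the terminal fraction of unique products in a pilot, the share is roughly 0.5w + 0.13(1 − w). For w between 0.1 and 0.3, expect 17–24%, against nearly half for short substrates, trusting the direction more than the figures. Before depositing spectra, inspect undigested substrate for faulty precursors, whose fragments can resemble spliced peptides and evade enzyme-free controls. Reject products with matching junctions, and confirm key entries with independently synthesized substrate.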